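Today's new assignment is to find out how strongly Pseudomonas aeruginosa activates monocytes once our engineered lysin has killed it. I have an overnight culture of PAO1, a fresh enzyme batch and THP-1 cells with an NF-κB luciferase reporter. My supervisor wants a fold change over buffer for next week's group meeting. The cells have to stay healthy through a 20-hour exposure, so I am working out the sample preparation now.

I should put unfiltered material on the cells and verify the kill by plating. Reaching for a 0.22 µm filter would protect the monocytes, but it could also flatten a severalfold response to nothing. The suspected reason is that lysin holds the inflammatory debris in clumps. Little has been tested here, so a filtered twin will tell me how our enzyme behaves.

I'll pilot the killing on washed PAO1 in endotoxin-free buffer, then prepare whole lysate, briefly spun supernatant and filtrate from one tube. With the enzyme neutralized, 100 µL of each must give a blank plate after a night or more at 37°C. If it doesn't, I'll raise the dose.

For the assay, I'll mix each fraction well and add 20 µL to 180 µL containing about 50,000 cells and suitable antibiotics. I need triplicate dilutions, buffer, enzyme alone, a known agonist and a viability check.

Given a clear, linear response, my filtration loss is (unfiltered fold − filtered fold) / (unfiltered fold − 1). The slide will lead with the unfiltered value, taken from whole lysate if spinning reduces it.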